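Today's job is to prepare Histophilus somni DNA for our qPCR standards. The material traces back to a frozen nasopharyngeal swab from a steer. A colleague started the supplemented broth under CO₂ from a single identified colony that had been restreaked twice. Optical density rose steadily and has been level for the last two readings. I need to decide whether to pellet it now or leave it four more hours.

Would waiting gain me anything? It can when a whole swab goes into broth, because faster species set the total growth curve and H. somni may keep rising for hours after that curve flattens. There I would need species-specific qPCR curves from known positives.

This flask came from one purified colony, however, so its optical density already is the H. somni curve. There are no other organisms to mask late growth. I will pellet it now, streak the usual purity plate, and extract and quantify the DNA.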